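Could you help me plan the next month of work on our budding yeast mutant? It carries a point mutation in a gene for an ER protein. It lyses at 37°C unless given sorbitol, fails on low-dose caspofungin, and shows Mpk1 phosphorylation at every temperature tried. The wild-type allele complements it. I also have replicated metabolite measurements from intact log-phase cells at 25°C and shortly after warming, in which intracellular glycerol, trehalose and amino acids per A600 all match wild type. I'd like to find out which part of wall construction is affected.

Your data support proceeding with an ordinary wall investigation. The same phenotypes can come from excess turgor when cells overproduce or retain glycerol, but yours contain normal amounts at both temperatures. There is no reason to spend the month constructing glycerol synthesis or export mutants.

1. Choose a sampling time. Shift log-phase cultures from 25°C to 37°C and follow propidium iodide staining. Harvest for later experiments before many cells become permeable, so that you are not analyzing debris. Carry wild type and the complemented mutant throughout, with at least three independent cultures of each.

2. Check digestibility. Put washed cells in water at an A600 of roughly 0.7, add Zymolyase 20T at 150 µg/ml, and divide each subsequent reading by the initial one. Run a parallel set without enzyme. A faster decline supports a wall defect, although remodeling can make a defective wall digest slowly.

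3. Measure composition, and give this most of your effort. Isolate walls and quantify β-1,3-glucan, β-1,6-glucan, mannan and chitin per unit of cell dry mass. A depleted component is your best lead. Extra chitin often reflects compensation for a shortage elsewhere.

4. Look at where the cells fail. Stain with calcofluor white and record whether abnormalities and rupture occur at bud tips, at necks or over the whole surface.

5. Follow up the ER connection. Blot for carboxypeptidase Y to assess N-glycosylation, and for Gas1 to see whether its ER precursor accumulates, which would suggest a problem with GPI anchoring or transport. Either can weaken the wall.

6. Confirm that the wild-type allele corrects each change you find.

If a polymer deficit matches a processing defect, pursue that pathway. Describe the gene as required for normal wall assembly, and reserve any claim of a direct enzymatic role until you have biochemical evidence.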